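In four-hour cholesterol efflux assays with J774 macrophages and apoB-depleted serum from C57BL/6 mice, cAMP adds little to total efflux. Expect this increment, the usual proxy for ABCA1, to be two percentage points or less, at most about a fifth of the total. Most efflux occurs without cAMP, so the total from treated cells cannot be read as ABCA1-mediated, and similar totals can hide a difference in the increment between groups.

One possible explanation is that mouse serum has less pre-beta HDL, the lipid-poor acceptor for ABCA1, than human serum does. Alternatively, the cells may respond weakly to cAMP or already have substantial ABCA1 activity without it, in which case the increment would understate the transporter's role.

Total efflux is still the right readout when you want overall efflux capacity and make no claim about the transporter. For a claim about ABCA1, you need wells with and without cAMP. These are cheap, so include them with other mouse strains, human serum or other assay conditions too, and use the increment you measure there.

One workable protocol is to precipitate apoB lipoproteins with 0.4 volumes of 20% PEG 8000 in 200 mM glycine, pH 7.4, and use the supernatant at 2.8%, equivalent to 2% serum. Pretreat labelled cells with or without 0.3 mM cpt-cAMP for 16-18 hours, then measure four-hour efflux in triplicate.

Include serum-free blanks and lipid-free apoA-I under both conditions on the same plate. Efflux to apoA-I should rise severalfold with cAMP. If it barely rises, troubleshoot the cells or induction first. If it rises as expected, a near-zero serum increment does not mean that induction failed.

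Calculate percent efflux as 100 × medium counts / (medium + cell counts), and subtract each condition's blank. The increment is a small difference between two larger numbers, so well-to-well noise matters. Estimate its standard error as sqrt(s1²/n1 + s2²/n2), using each condition's standard deviation and well count, with a matching term under the root for each blank. Keep negative differences when averaging. Compare groups with animals as replicates, and use pilot variation to choose enough wells and animals to resolve a fraction of a point.

Above all, run every serum on cells with and without cAMP, and report the difference in percentage points as your proxy for ABCA1, alongside both totals.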